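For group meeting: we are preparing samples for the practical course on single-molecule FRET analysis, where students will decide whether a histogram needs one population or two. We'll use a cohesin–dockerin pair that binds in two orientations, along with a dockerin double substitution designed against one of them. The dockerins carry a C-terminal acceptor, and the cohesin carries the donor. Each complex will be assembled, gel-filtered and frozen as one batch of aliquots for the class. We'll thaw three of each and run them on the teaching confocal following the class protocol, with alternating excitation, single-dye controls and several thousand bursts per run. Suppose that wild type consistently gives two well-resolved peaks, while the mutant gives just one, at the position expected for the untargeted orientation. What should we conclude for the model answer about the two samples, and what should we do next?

Two peaks for wild type and one for the mutant is what we would expect if the substitutions disfavour one binding orientation. Could the extra wild-type peak be an artefact? Donor-only molecules are the obvious candidate, but alternating excitation separates them by stoichiometry, and the single-dye controls account for leakage and direct excitation. Bleaching within bursts or coincident molecules would tend to give tails and bridges, and would hardly produce a well-resolved peak in only one of two similarly labelled samples.

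Could the mutant instead have a second population that we are missing? To appear, it would have to survive gel filtration and freezing, stay bound at picomolar concentration and give a distinguishable efficiency on the teaching confocal. The wild type demonstrates all of that with the same label positions and handling. A weakened orientation might dissociate on dilution in the mutant, but then it would also be absent from what the students measure. The substitutions might conceivably shift two peaks into overlap, though the survivor's position, just where the untargeted orientation belongs, makes that a strained reading. Several thousand bursts should reveal a substantial second population, while a few percent could still escape us.

Three aliquots from one batch do not tell us how independent preparations would vary. That would matter for a claim about the precise balance of orientations, but the class will use these very batches, on this instrument, with this protocol. Our repeats therefore cover the variation they will meet, and another mutant or labelling position would not alter the exercise.

We should write that wild type needs two populations and the mutant is adequately described by one, consistent with two binding orientations and suppression of the targeted one below detection. Then we can use these histograms for the model answer and release the remaining aliquots to the course without further experiments.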